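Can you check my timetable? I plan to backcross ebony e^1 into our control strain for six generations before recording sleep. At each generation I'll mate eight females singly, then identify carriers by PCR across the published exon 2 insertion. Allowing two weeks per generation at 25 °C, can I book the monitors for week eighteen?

Every round depends on detecting a lesion that you haven't yet seen in your stock. Published descriptions don't always fit the animals, and a marker that misses the mutation makes carriers look like noncarriers. You could discard the very vials you need and have to restart.

Across the annotated site, e^1 can give a wild-type-sized product. The cause is unknown and other labs' findings are mixed, so test dark homozygous adults before booking.

If that band appears and you need e^1 itself, sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes. Otherwise use e^11, which has no detectable Ebony protein and a deletion of about 500 bp that flanking primers can follow. The two alleles may affect sleep differently, so confirm your phenotype by RNAi. Start counting the eighteen weeks once known carriers type correctly.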